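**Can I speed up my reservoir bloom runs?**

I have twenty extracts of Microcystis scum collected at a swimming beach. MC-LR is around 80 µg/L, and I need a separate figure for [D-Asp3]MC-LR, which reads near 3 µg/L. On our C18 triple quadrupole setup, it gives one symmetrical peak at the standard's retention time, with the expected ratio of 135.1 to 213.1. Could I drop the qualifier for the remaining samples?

**Best answer**

I would replace both ions. Where MC-LR dominates, that tidy peak may include isomers missing an Adda backbone methyl. These dmAdda variants can coelute with your compound and yield the same two fragments, raising the reading without disturbing retention or ion ratio. With equal response, just 1 µg/L of them would make a true 2 µg/L read as 3.

Use 981.5 → 539.3 for the concentration and 981.5 → 375.2 for confirmation, since the variants give neither. Add 599.4 as support. Also record the counterparts 14 Da away, at 553.3, 361.2 and 585.3. If all three peak beneath your analyte, that points to the variants.

Make sure [Dha7]MC-LR is resolved, because it gives 539.3 too. Expect it at about the retention time of MC-LR.

The new ions are weaker, so validate them and redetermine your quantitation limit. Nobody knows well how abundant the variants usually are, so calculate your scum concentrations from each ion separately. Results from 539.3 and 375.2 should match, while a higher 135.1 result suggests extra isomers.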